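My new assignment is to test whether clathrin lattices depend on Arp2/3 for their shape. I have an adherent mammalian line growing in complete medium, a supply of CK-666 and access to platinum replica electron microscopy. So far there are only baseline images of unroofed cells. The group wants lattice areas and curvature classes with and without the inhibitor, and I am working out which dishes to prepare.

I should drop the serum to 0.1% for about 18 hours and keep it there during 4 hours of 200 µM CK-666, in L-15 at 37°C without added CO₂. Dosing complete medium would leave much of the branched actin standing and make Arp2/3 look less important than it is. Even 2% serum has this problem.

Starvation alone gives somewhat more and larger flat lattices, so my reference will be equally starved cells in 0.2% DMSO. Another dish will remain in 10% serum.

Because branches regrow within seconds of washout, I will move coverslips quickly to ice-cold unroofing buffer with phalloidin, sonicate for a second and fix at once in 2% glutaraldehyde.

My first measurement in every group will be the share of lattices touching branched networks. Unless controls keep them and most treated lattices lose them, unchanged curvature settles nothing.

Should the cells lift off, my fallback is 100 µM for 4 hours in 0.1% serum with no overnight step. If they need more serum throughout, I must describe the inhibition as partial.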